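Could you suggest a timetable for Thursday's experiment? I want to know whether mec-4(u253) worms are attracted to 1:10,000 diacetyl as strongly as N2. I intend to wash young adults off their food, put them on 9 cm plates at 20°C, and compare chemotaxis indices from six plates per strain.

Build in a pause, because washed mec-4(u253) worms clump for about 15 minutes. With diacetyl present from the outset, they would start the assay held up, which might depress their index or might only postpone their arrival. Pausing is workable, although it has not been shown to give better results.

On Thursday, plate both strains without odorant or azide, remove excess liquid, and wait 15 minutes. Once you see that they have dispersed, spot diacetyl and ethanol on opposite sides. Add azide to both spots 5 minutes later, and score every plate after another 2.5 hours.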